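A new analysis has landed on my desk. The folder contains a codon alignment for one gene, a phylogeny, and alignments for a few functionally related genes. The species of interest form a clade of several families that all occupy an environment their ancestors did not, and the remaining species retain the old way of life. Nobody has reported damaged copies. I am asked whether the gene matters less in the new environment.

The request assumes there is one answer, yet living in the same place doesn't oblige these families to experience the same selection. RELAX estimates K in ω(test) = ω(reference)^K, ω being dN/dS. If I pool the families, one under intensified selection (K > 1) could outweigh one under relaxed selection (K < 1). I would get a convincing p-value and dismiss the very thing I was asked to find. I don't know how common that is, so I need to look directly.

I'll begin with my own search for stops, frameshifts and splice defects, mapping confirmed ones to see whether they are shared or arose separately. I can retain disrupted sequences by masking the affected codons. For copies too decayed to align, the mutations themselves must serve as evidence.

Even if everything is intact, I'll write down family-level partitions before testing, since constraint can fade before a gene breaks. Each needs more than a handful of short branches.

Next comes a preliminary run on the entire clade, followed by the essential part, which is one run per family. That family's tips and internal branches are the test set, an unchanging set of outside species is the declared reference, and the other families carry no label. Declaring the reference keeps them out of my baseline. I'll apply a Holm correction across the tests.

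Then I'll tabulate K beside p. Matching directions let me quote the overall result. Opposing directions mean separate conclusions, plus another pooled fit omitting whichever family seems responsible. A family that misses significance is simply undecided.

Three checks remain. The results should make sense beside branch-model dN/dS and the mutation map, where intensification alongside pseudogenes would suggest mixed regimes or a faulty alignment. Any group with pseudogenes gets refitted without them. Finally, the related genes get the same partitions, to see whether any shift extends beyond this one. Even clear relaxation won't prove the gene has stopped working.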